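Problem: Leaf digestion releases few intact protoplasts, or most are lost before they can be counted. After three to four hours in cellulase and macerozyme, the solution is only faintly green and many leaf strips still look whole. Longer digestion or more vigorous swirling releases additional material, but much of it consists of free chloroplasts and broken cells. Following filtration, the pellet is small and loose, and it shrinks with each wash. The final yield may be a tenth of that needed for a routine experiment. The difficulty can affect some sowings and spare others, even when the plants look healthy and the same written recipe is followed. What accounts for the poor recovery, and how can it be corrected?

The main problem is most likely incomplete digestion, with the variation between sowings coming from the leaves. Older or mildly stressed plants can look healthy yet have resistant walls, and longer digestion or harder swirling then breaks the few cells already freed. For Arabidopsis, use expanded leaves from unbolted plants three to four weeks old, grown at about 22 °C in moderate light and days of 12 hours or less, with even watering.

Poor enzyme access is the next cause. Cut 0.5 to 1 mm strips with a fresh blade, submerge them immediately, vacuum infiltrate for up to 30 minutes and digest for three hours without shaking. Infiltrated strips turn dark and translucent. Peeling off the lower epidermis with tape is a good fallback and often releases cells in about an hour.

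Weak enzyme gives similar symptoms. Prepare fresh 1.5% cellulase R-10 and 0.4% macerozyme R-10 in 0.4 M mannitol, 20 mM KCl and 20 mM MES at pH 5.7. Warm to 55 °C for ten minutes, cool, then add 10 mM calcium chloride and 0.1% BSA. If freed cells swell and burst, raise the mannitol to 0.5 M.

The shrinking pellet suggests a further loss during washing, because protoplasts sediment poorly in mannitol. Dilute the digest with an equal volume of W5, filter through wetted 70 µm mesh and spin in round-bottomed tubes at 100 g for two to three minutes with little braking. Use wide-bore tips, leave some liquid above the pellet and wash only once or twice. If the supernatant contains intact cells, spin it again at 200 g.

To separate these causes in one afternoon, digest peeled leaves and cut strips from two sowings in the same enzyme mix, counting before and after washing. Rescue by peeling indicates poor access, a difference between sowings implicates the plants, and failure throughout calls for a new enzyme lot. A good prep yields several million cells per gram of leaf.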